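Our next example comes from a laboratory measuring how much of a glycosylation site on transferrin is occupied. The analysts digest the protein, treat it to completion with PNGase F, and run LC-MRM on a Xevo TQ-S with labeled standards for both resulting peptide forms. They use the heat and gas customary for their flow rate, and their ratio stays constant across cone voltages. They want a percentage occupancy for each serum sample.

These two signals originate in the sample tube. When PNGase F removes a glycan, it converts the attachment asparagine to aspartate. A site that was empty keeps its asparagine. Occupancy is therefore written into the peptide as a mass difference of about one dalton.

Now, should we worry about the source? We would if we were comparing intact glycopeptides, since hot, fast drying gas can remove sialic acids without any hint appearing in a cone ramp. But here the enzyme took the glycans off before injection. The measured peptides have no sugars left to shed, and tuning for sensitivity is appropriate.

So keep the customary heat and gas, and select the cone voltage with the best signal. Separate the two peptides chromatographically, because their isotope envelopes overlap, and quantify each against its own standard. Use a control without PNGase F to estimate spontaneous deamidation, and reassign that amount to the unoccupied pool. Then divide the occupied amount by the sum of both amounts and multiply by one hundred.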